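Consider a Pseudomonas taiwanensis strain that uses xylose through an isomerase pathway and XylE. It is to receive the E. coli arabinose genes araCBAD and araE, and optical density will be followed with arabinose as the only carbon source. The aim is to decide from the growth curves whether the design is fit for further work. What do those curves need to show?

After a lag L, a population growing at rate μ follows ln N(t) = ln N₀ + μ(t − L). The slope contains no information about L, so growth rate alone cannot reveal a delayed start.

Now let only a fraction f of the inoculum grow. Once its descendants dominate, ln N(t) = ln N₀ + ln f + μt, which looks like a lag of ln(1/f)/μ. Rare mutants can thus yield a normal slope, with a delay that shifts as f varies. Eventual growth does not validate a design.

In this background, araE does cause long, variable lags on arabinose, even at one copy under native control, and a single batch selects mutants that have inactivated it. With araCBAD alone, growth begins promptly. Glucose curves do not reveal the defect.

It follows that the test must vary araE and estimate L separately from μ, particularly as labs differ in what they find. Follow at least two clones per design together, at the intended arabinose concentration, for up to a week. Choose natively regulated araCBAD, without araE or its promoter, unless that test favors the transporter.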